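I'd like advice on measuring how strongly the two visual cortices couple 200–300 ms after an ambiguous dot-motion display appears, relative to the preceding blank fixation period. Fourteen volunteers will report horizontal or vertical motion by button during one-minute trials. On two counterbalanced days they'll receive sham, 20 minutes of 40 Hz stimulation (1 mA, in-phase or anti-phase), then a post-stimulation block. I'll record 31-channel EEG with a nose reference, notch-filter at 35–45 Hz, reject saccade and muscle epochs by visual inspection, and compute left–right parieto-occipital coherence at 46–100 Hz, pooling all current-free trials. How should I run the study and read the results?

Consider what a volunteer's eyes do when the display appears. Microsaccades are briefly suppressed, then rebound at about 200–300 ms. Each produces an extraocular muscle spike spanning 46–100 Hz. The nose reference picks this up and introduces it into both posterior channels, creating coherence without cortical coupling. These movements usually escape visual inspection, and the spikes can rival or exceed cortical gamma. Blank fixation has no matching rebound, so subtraction will not remove the effect.

Each one-minute trial also supplies only one onset, so twenty minutes yields at most two seconds of relevant data. Pooling increases that amount, but mixes unstimulated trials with possible stimulation aftereffects.

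As planned, the likeliest result is an apparent coherence increase driven substantially by microsaccades, which cannot be read as coupling between the visual cortices. The study should use hundreds of short presentations, high-speed eye tracking and a surface Laplacian in place of the nose reference. Microsaccade-free onset and baseline windows should be matched in length and number, with the evoked response subtracted and mains frequencies excluded. Sham trials should provide the main estimate, with post-stimulation trials analysed separately. An increase surviving these steps would support cortical coupling, especially if it also appears in imaginary coherence, although that measure misses true zero-lag synchrony.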